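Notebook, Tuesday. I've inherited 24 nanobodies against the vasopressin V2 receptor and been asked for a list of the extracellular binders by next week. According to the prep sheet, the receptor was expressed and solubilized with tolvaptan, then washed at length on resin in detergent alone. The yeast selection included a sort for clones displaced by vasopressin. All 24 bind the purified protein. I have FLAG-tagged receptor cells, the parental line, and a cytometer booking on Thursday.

Ordinarily I'd stain in plain buffer and call the negatives intracellular, but that would misfile any clone that needs an occupied pocket. A nanobody can grip drug and receptor together and hold poorly to receptor alone. The long wash doesn't reassure me. Perhaps some tolvaptan lingered, or perhaps empty receptor takes a different shape in detergent. Neither idea is proven, but I can test for dependence directly.

So each clone gets vehicle, tolvaptan, vasopressin, and two other antagonists with different sizes and side groups, since the required partner could be something the library never saw. That makes 120 wells, doubled for parental controls. If I must cut back, I'll protect vehicle and tolvaptan. I need to order tolvaptan itself, because a single changed group could lose the interaction.

On Thursday I'll chill cells at 4°C with 10 µM compound for 30 minutes, then double the volume with nanobody for an hour at 250 nM. That leaves 5 µM compound. From occupancy = L/(L + Kd), I get about 99% or better provided Kd is no more than 50 nM, and I'll raise the dose of anything weaker. The easy mistake would be grabbing plain wash buffer, so I'll prepare washes, secondary, and resuspension buffer with each compound at that same saturating level.

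I'll gate on surface FLAG and start by calling hits at five times the matching parental well, whichever condition produces them. My list will distinguish clones that ignore ligand, clones blocked by it, and clones needing it. Anything blank throughout stays unassigned until I've stained permeabilized cells.

Those needing drug get titrated with and without it, then go forward as potential allosteric modulators. I'll vary the partner antagonist against constant vasopressin, plus and minus nanobody. Tolvaptan binds tightly, so I also want radioligand dissociation, as signaling could miss a slowed off-rate.

The vasopressin sort makes rescues more plausible, but there's too little precedent for me to promise a number.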